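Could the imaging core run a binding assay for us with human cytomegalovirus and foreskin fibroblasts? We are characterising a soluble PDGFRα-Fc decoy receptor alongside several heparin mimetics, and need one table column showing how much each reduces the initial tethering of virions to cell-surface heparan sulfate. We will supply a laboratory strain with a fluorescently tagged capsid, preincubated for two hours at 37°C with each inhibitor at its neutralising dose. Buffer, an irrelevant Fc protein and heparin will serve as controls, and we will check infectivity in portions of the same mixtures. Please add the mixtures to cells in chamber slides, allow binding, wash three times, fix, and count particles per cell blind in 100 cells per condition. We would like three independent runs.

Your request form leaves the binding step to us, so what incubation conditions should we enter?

The column is meant to describe tethering, so I need the particle count to be insensitive to what happens afterwards. At 37°C, virions can engage PDGFRα and fuse within minutes to tens of minutes, and a tagged capsid stays fluorescent inside the cell. Over an hour, control cells would accumulate capsids that cannot be washed off, while virions blocked only at entry would remain outside and could detach. The decoy might then appear to inhibit tethering when it had only prevented entry. Binding in the cold largely removes that problem, since heparan sulfate still captures virions while fusion and endocytosis nearly stop.

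I wondered whether cooling would leave too few particles to count. A virion about 200 nanometres across diffuses roughly a tenth of a millimetre in an hour at 4°C, and the liquid in a chamber is one or two millimetres deep. Only a few percent of the input will reach the cells, but that holds for every condition. It calls for a reasonably concentrated stock, and even five to ten particles per control cell would give ample counts across 100 cells.

Cooling should not undo your preincubation, because the inhibitors have already had two hours to bind and will still be present. Dilution would be a greater risk, as heparin mimetics may dissociate quickly, so I would add the mixtures undiluted. Any decay of the virus during those two hours is shared by the buffer control, and the irrelevant Fc covers effects of the tag. Heparin will show how much of the count depends on heparan sulfate, while your infectivity samples will confirm that a decoy with no effect on binding was nevertheless active.

I would enter 60 minutes at 4°C, with cells and mixtures chilled beforehand and inhibitors kept at their neutralising concentrations, followed by three ice-cold washes and fixation begun before the slides warm. My one added precaution would be to compare spot brightness between conditions in the same images, since a bivalent decoy could clump virions and make several count as one. Provided heparin removes most of the signal, I am fairly confident that percentage reduction against the matched control will give you the column you want.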